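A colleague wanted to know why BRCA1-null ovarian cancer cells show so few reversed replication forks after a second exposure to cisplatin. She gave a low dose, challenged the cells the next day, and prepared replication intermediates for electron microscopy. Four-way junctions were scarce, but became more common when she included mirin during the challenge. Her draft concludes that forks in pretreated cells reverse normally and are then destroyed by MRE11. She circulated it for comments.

The draft can claim only that reversal frequency is mirin-sensitive. Pretreatment can raise PRIMPOL repriming, which competes with reversal, and MRE11 acts on that gap-forming pathway too. Mirin reduces detectable gaps and may steer forks toward reversal, although this redirection is unproven. She could therefore see rescue even if few forks ordinarily reversed.

Two additions matter most. First, she should measure degradation separately under matching treatments: give IdU for 20 minutes, then CldU plus cisplatin for 60 minutes, and measure IdU tracts on two-color fibers. Challenge alone should shorten them by roughly a third, and mirin should prevent this. Second, she should score reversal without mirin, with and without pretreatment, in BRCA1-complemented cells, where reversed forks survive. Any drop may be modest, so replicates matter.

She should also count internal daughter-arm gaps in every sample. If pretreated null cells have intact tracts and more gaps, and pretreatment lowers reversal in complemented cells, suppressed formation is supported, though fibers miss short resection. If pretreated tracts shorten and mirin restores them, her degradation reading stands.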